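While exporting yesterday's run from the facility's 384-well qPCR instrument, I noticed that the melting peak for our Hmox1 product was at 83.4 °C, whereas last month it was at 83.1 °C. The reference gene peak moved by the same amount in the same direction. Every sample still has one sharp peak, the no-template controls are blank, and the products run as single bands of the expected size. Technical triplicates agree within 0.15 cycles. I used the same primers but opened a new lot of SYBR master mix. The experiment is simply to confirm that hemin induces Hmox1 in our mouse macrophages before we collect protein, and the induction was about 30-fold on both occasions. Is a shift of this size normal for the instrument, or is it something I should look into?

Yes, a 0.3 °C shift between runs is normal and needs no follow-up. The new master mix lot is the likeliest cause, since small differences in salt or dye concentration move melting temperatures, and the instrument itself can vary by a few tenths.

Your reference peak moved equally, and the single bands and blank controls support the same specific products. With 30-fold induction twice, note the lot number and go ahead with collecting protein.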